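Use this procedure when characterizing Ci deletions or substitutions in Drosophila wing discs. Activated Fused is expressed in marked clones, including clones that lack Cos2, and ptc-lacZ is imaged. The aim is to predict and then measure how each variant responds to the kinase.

1. Check which Fused sites are lost, including S218, S286/T294, S1230 and S1382, because retained sites alone mislead.
2. Without Cos2, expect strong stimulation of intact Ci, but no change or inhibition if a cluster is missing. This includes hyperactive deletions, since Cos2 probably compensates for lost sites.
3. Measure activity with Fused minus activity without it, normalized to wild-type borders, both with and without Cos2. Test two-sided to catch decreases.
4. Include dose-matched wild type to verify the kinase, and confirm with point mutants, because the evidence is limited.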